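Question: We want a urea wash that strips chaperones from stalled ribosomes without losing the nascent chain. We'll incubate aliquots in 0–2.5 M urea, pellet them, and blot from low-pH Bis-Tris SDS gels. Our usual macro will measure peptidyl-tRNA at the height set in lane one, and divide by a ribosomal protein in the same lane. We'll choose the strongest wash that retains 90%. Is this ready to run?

Best answer: Uneven pellet recovery would be most people's concern, but your ribosomal protein normalisation covers that.

The weak point is that you look in one place for something that has been through several different treatments. Denaturing a sample before electrophoresis doesn't ensure that those treatments leave no trace in its mobility, and a fixed window can't distinguish movement from loss. Your macro could therefore report chain release at perfectly good urea concentrations, and steer you towards a wash too mild to remove the chaperones.

Intermediate urea can leave peptidyl-tRNA running lower on this type of gel. The effect depends on the tRNA, its mechanism is unsettled, and it doesn't signify a cut or unfolded protein. It's known from one protein system, and whether it persists through pelleting is something you'll need to check.

Digest some of each resuspended pellet with RNase A and run it next to the untreated material. The digests should form a flat row, which also shows you where free chain runs. Then move the macro's box onto the peptidyl-tRNA in each undigested lane before calculating retention.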